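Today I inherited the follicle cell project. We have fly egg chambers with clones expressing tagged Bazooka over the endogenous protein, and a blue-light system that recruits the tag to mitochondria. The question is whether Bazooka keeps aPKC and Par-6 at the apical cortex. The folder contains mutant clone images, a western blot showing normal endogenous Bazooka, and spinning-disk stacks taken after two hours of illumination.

A scaffold sits in assemblies held together by many contacts, so abruptly extracting its tagged molecules may disrupt the rest. I therefore can't assume endogenous Bazooka rescues, or that mutant clones show the largest possible effect. The precedent is Dishevelled in the wing, with an unproven mechanism, so I need to test whether Bazooka behaves similarly.

Timing worries me most. A partner could leave and return within an hour, and our stacks would miss it. I'll find the fastest harmless illumination that clears the cortex, film from before the light comes on, and fix samples at clearance and then hourly. That establishes recovery timing for this tool. I'll score cortical association and apical restriction separately, since a protein can return to the wrong place. My controls will be dark samples, light alone, and the illuminated anchor without its target.

Position comes next. Untargeted neighbors share junctions with the clone and could lose partners too, shrinking any difference I measure. I'll place a circle of fixed size in each cell's cytoplasm, clear of membranes, and work outward on every side. I'll average per egg chamber and choose reference cells only where the curve has settled.

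The blot tells me that endogenous Bazooka exists, but it could be stranded on mitochondria. I'll stain for its location, repeat the experiment in a null background, and vary the ratio of tagged to untagged protein.

Partners that stay put may still be less firmly held. I'll photobleach each one and calculate its stable amount as prebleach intensity × (1 − normalized recovery plateau), making sure the imaging light doesn't activate my controls.

Finally, I'll remove Bazooka another way, with an inducible protease. If the same partners leave while their total levels, E-cadherin and the cytoskeleton remain unchanged, I can reasonably conclude that Bazooka holds them there.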